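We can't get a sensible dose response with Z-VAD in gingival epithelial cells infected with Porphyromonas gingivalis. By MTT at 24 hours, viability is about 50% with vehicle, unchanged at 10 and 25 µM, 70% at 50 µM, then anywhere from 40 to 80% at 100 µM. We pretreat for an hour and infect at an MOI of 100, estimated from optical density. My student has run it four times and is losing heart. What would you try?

I'd change the readout before running it again. MTT reflects metabolism and attachment as well as survival, and P. gingivalis gingipains detach cells that may still be alive. Your student may also have a real result: no rescue at 10 to 25 µM could mean that much of the loss is caspase independent.

1. Find out what the 50% represents. Run mock and infected wells, with and without 50 µM Z-VAD, and image at 6, 12 and 24 hours with Hoechst, propidium iodide and a caspase-3/7 reporter, without washing. Rounded or floating cells negative for both death markers point to detachment. Include staurosporine with and without Z-VAD, and replace the inhibitor if it fails to block that caspase signal.

2. Check the top dose. Scatter at 100 µM could reflect solvent toxicity or off-target effects, and a 10 mM stock gives 1% DMSO there. Match DMSO throughout, ideally at 0.25% or less, and test each dose on uninfected cells. Z-VAD can also promote necroptosis in cells expressing RIPK3, so try Nec-1s if it increases lysis.

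3. Tighten the inoculum. The same optical density can hide different viable counts and gingipain activity. Harvest at a fixed growth phase, wash, limit time in air and plate every inoculum. Keep cell confluence and serum constant, and compare MOIs of 10, 30 and 100, since a heavy challenge may overwhelm any rescue.

4. If caspases are active, repeat the titration with Q-VD-OPh at 5, 10 and 20 µM. It is more potent and less toxic, whereas protection seen only at 50 µM Z-VAD could involve other cysteine proteases, host or bacterial.

5. Check the gingipains before crediting any rescue to caspases. Z-VAD inhibits the Staphylococcus aureus cysteine protease staphopain A and might also hit gingipains, protecting cells without changing bacterial counts. To find out, titrate Z-VAD and Q-VD across your working doses against purified Rgp and Kgp with fluorogenic substrates, including vehicle, no-enzyme and gingipain inhibitor controls. If either drug inhibits them, test caspase dependence by knockout.

If caspase activity is blocked and the cells still die or detach, stop titrating and test a gingipain-deficient strain or the inhibitors KYT-1 and KYT-36. I'd give your student just the first experiment this week, because it is informative whichever way it comes out.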